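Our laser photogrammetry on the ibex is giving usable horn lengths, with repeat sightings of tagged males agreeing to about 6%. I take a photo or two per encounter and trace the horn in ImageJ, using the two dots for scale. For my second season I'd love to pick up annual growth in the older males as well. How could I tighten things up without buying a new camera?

I'd put the effort into more photos and stricter selection, since horn angle probably accounts for much of your 6%. A horn angled towards or away from you tends to measure short, and a slight turn is hard to spot without neighbouring frames. Take 10 to 20 frames per encounter as the head moves, even if the first looks good, keep the three to five with the horn most square to the camera, and use the median. Get the dots on the horn base or at the same distance from you, avoiding the eyes, and check their spacing on a board at your nearest and farthest working distances each day.

For annual growth, measure between the annuli within a single photo. Older males add only a few centimetres a year, while 6% of an 80 cm horn is nearly 5 cm, so subtracting one season's length from the next will mostly give noise, and squarer views this season could pass for growth. Within one image, that same scale error on a 4 cm segment is under 3 mm, and locating the rings becomes the main limit.

Get close, use side light, and shoot RAW at about 1/1000 s. Trace the annual grooves, which are clearest on the side and back of the horn, rather than the frontal knobs. The newest growth is at the base and often hidden by hair, so it may only be measurable the following year.

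Try last season's sharpest photos first, as they may already hold years of growth, and check your accuracy against tape measurements on a skull.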